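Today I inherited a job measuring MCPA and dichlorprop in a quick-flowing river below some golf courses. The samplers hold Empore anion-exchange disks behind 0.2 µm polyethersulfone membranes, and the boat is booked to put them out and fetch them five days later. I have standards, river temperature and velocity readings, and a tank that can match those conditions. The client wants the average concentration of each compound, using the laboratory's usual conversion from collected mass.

Will the disks survive? The ones to worry about are those left bare in fast water, which can start losing their structure after something like a week, although that timing is only loosely known. Mine sit behind membranes and come home on day five. The problem does not apply, so I will follow the plan as it stands.

The membranes go into methanol the night before assembly and are rinsed the next day. I will take the disks through acetone, methanol, water, 1 M sodium hydroxide and a final water wash, without letting them dry afterwards. Separate spiked disks will be dried and eluted with 10 mL of 9:1 ethyl acetate/acetic acid to give my recoveries. I must drive off the acetic acid completely before methylating any extract.

For calibration, complete samplers go into spiked river water at the site's temperature and velocity, and I will pull replicates on successive days. The water needs changing before they have cleared about 10% of the tank's volume, with a concentration measurement before and after every change.

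As usual, I will fit each compound's masses to M(t) = M∞(1 − exp(−kt)), with M∞ as the final plateau, and take ln(2)/k as the time to half of equilibrium. A straight-line fit through the points up to that time gives a slope. Dividing it by the mean tank concentration gives the sampling rate Rs in litres per day. Half-times for covered disks run from about six days to many weeks, so five days should be within the linear period, and this routine fit will show it.

When the boat returns, I will log the state of each disk and extract it in the same way. I will divide its mass in nanograms by Rs × 5 days, check agreement between replicates and report the five-day averages in nanograms per litre.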